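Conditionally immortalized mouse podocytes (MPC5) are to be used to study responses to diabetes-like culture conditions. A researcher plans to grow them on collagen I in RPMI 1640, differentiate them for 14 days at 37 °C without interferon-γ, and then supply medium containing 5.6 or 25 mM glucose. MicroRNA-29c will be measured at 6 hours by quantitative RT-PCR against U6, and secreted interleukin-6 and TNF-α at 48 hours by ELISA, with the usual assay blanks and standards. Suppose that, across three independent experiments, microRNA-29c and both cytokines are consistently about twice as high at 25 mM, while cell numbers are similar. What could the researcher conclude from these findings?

Your podocytes spend two weeks differentiating, then both groups experience the same medium change, so any handling stress is shared. The 25 mM group also meets an extra 19 mOsm or so, roughly 7% more than the other group, which raises the question of osmotic stress. They would shrink slightly and probably recover within minutes as ions and glucose enter. Strong osmotic induction of cytokines generally takes increases several times larger, whereas the extra glucose remains available for metabolism and signalling throughout. A small osmotic contribution is possible, but it is an unlikely explanation for a doubling of all three readouts.

Standard RPMI contains about 11 mM glucose, so your control cells probably experience a step down. Could they be short of fuel by 48 hours? Since 5.6 mM is physiological and these cells have largely stopped dividing, serious depletion is unlikely in a normal medium volume, especially by the 6-hour measurement. Similar cell numbers also argue against differential growth or death explaining the cytokines.

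You can reasonably conclude that 25 mM glucose, compared with 5.6 mM, roughly doubles microRNA-29c relative to U6 at 6 hours and secreted interleukin-6 and TNF-α at 48 hours, consistent with an inflammatory response to diabetes-like conditions. Glucose itself is the likeliest driver, and an arm with 5.6 mM glucose plus 19.4 mM mannitol would let you formally claim independence from osmolarity. The earlier microRNA rise does not show that it causes the cytokine response, which would require inhibiting it.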